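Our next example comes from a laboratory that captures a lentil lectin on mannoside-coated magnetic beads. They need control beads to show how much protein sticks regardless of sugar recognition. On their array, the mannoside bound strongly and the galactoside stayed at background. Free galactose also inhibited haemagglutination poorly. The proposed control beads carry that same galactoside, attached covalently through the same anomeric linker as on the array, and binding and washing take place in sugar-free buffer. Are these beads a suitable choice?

Most people would take the galactoside beads, run them beside the mannoside beads and subtract. Here that is the right thing to do.

You may remember a reason for caution with this pair of negatives. An array misses pockets that bury the anomeric hydroxyl, because the linker is in the way. An inhibition test misses sites that do not hold the red cells. A separate pocket for free sugar can therefore hide from both. If we were adding dissolved galactose as an inert control, or claiming that the lectin cannot bind it, we would need a direct measurement in solution, such as calorimetry.

But look at what is in the tube. The galactoside is fixed through the same linker that was tested on the array, and the buffer contains no sugar. A pocket that requires free galactose would have nothing to bind. The array has already tested the form of the sugar we intend to use, and calorimetry on free galactose would not change our choice.

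So set up the ordinary experiment. First, take equal amounts of the two kinds of bead, with similar coating densities, and block them identically. Second, add the same amount of lectin to each, and incubate replicate tubes for the same time at the same temperature. Third, give every tube the same washes. Fourth, release the bound protein in denaturing sample buffer and quantify it within the linear range of your detection method. Finally, subtract the amount on the galactoside beads from the amount on the mannoside beads. That difference estimates the capture due to mannoside recognition, and you should show both raw values beside it.

When you write it up, say that the lectin bound the immobilised mannoside and that the immobilised galactoside served as the background control. That claim concerns tethered sugars, which are exactly what you tested.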